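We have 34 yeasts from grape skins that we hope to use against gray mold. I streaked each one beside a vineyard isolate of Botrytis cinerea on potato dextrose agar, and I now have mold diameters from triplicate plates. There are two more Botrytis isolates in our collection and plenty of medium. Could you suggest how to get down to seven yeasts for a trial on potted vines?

The usual approach is to advance the seven yeasts with the smallest mold colonies, but that cannot distinguish a pause in growth from death. A yeast that destroys hyphae after they have spread will look mediocre, while your apparent winner may leave the mold fully viable. You need to see what grows back once the yeast is gone.

1. Repeat the pairings in triplicate with at least one more Botrytis isolate. A yeast can be lethal to one strain and barely harm the next.

2. Add mold-only plates and plates with a known non-antagonistic yeast. Its mere presence may reduce growth by roughly 15 to 30%, but use the baseline you measure.

3. Before the mold-only colonies reach the edge, record their diameter, C, and the coculture diameter, T. Calculate inhibition as 100 × (C − T)/C. Keep the plates to look for fading mycelium, which suggests lysis and can take about ten days.

4. Transfer a same-sized plug of Botrytis from every plate onto fresh agar, always from the same position and away from the streak. This is the decisive step, so include the weak inhibitors and all controls.

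5. When control plugs have grown well, measure outgrowth beyond the plug. Vitality is 100 × treated regrowth/control regrowth. Read zero as probable killing and values near 100 as recovery.

6. Compare replicates and note what emerged. Flag any plug yielding yeast, because ongoing suppression can pass for death.

7. List inhibition and vitality separately for each isolate. Give first places to yeasts that largely or wholly prevent regrowth of one and inhibit the others beyond baseline. Complete the seven with other killers and the strongest reversible inhibitors. No combined score has been validated. If all plugs recover normally, go by inhibition across isolates.

8. Confirm each finalist's identity and safety, including that it does not attack grapes.

Whether killers protect vines better is unsettled, so compare both kinds, preferably under natural mixed infection. These plates will also miss yeasts that act through the vine's defenses.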